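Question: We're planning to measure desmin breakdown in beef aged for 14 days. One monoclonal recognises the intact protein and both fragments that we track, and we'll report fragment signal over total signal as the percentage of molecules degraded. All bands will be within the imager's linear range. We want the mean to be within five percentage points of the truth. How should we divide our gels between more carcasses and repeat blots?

Best answer: Saturation is the first thing most people would query, but you've kept to the linear range. Your accuracy target, though, rests on several different molecules reporting equally through one reagent. If they don't, every replicate inherits the same error, and averaging merely tightens the interval around a wrong value.

Here that would mean intact desmin and its fragments giving unequal signals despite a common epitope. Antibodies can do this with junctophilin-2, in either direction and for no established reason. Whether yours does is an open question, but you could miss your target on either side however many carcasses you sample.

Spend the first gels on checking the antibody against a protein stain. Digest purified desmin with calpain, confirm by mass spectrometry that the fragments match yours, and run dilutions for Coomassie and blotting. For each form, estimate moles as stain intensity divided by sequence mass, and calculate blot signal per mole. See whether those factors hold in denatured meat extract. If they differ between forms, divide each band by its own factor. Then use corrected pilot values to estimate carcass and blot variance and allocate the remaining gels, allowing for the calibration's own uncertainty.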